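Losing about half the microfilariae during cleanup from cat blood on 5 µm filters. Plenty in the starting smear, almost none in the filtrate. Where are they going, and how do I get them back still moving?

They are most likely still on the membrane or lodged in it. Microfilariae are about as wide as a 5 µm pore, so pressure drives them partway in, and an empty filtrate argues against their passing through. To check, stain a used membrane with methylene blue after your usual recovery and examine it at 100x. Also spin down a rinse of the syringe and holder, and any supernatant you normally discard.

- If they are on the membrane, use track-etched polycarbonate, since cellulose and nylon trap worms in their mesh. Dilute the blood five to tenfold in warm PBS, filter with minimal pressure and stop while the membrane is still wet, without an air chase. Transfer it straight into RPMI at 37°C, rinse its face gently and allow 30 to 60 minutes for them to wriggle free. A gentle backflush can release more.
- If they are tangled in clumps, suspect platelets or fibrin, as cat platelets aggregate readily. Use fresh, promptly mixed anticoagulated blood, load only about 1 ml of blood per 25 mm membrane and change it when resistance rises.
- If they are in the rinse or supernatant, pre-rinse plastics with 1% BSA, spin at about 500 to 800 g for ten minutes with a low brake, and leave some liquid over the loose pellet.

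If they remain wedged, try 3 µm polycarbonate, accepting that it clogs sooner. The fallback is to skip filtration and use an isotonic Percoll gradient, checking every fraction the first time. Avoid formalin and diagnostic kit lysing solutions, which can kill them.

On the next run, count measured 20 µl aliquots in triplicate before and after, and multiply by the total volumes, because smears give only a rough baseline. Warm the sample before scoring movement, as chilled worms can look dead.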